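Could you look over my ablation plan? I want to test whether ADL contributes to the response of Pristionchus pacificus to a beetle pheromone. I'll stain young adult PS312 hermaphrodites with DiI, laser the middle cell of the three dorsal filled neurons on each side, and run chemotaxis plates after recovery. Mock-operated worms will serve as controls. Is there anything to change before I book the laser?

You would probably kill ASK and report it as ADL. In this species the posterior cell, AM2, has the ADL-like axon, which skips the commissure and branches dorsally and ventrally. The two ahead are provisionally ASK (AM4, middle) and ADF (AM9, front).

First stain separate batches with DiI and DiO. The lone dorsal DiO cell on each side should match the trio's posterior position. If it doesn't, verify the stain on C. elegans and trace axons before choosing a target. If it does, ablate that posterior cell bilaterally and report it as AM2 (ADL).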